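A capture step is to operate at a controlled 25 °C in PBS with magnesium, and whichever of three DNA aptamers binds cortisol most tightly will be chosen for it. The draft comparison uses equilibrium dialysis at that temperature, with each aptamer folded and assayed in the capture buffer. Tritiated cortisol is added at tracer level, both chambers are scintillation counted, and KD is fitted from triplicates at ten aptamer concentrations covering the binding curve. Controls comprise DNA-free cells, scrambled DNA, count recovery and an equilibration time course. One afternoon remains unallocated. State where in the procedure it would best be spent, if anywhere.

With cortisol at tracer level, the free chamber reports unbound steroid and the aptamer chamber reports bound plus unbound. Ten concentrations spanning the curve should therefore locate each midpoint well, with little aptamer consumed by binding. What could leave every control looking good and still put the wrong sequence first?

Cortisol can stick to membranes and plastic, but both chambers are counted, so the free concentration is measured directly, and count recovery exposes substantial losses. Slow diffusion is covered by the time course. DNA could create a Donnan imbalance, but cortisol is uncharged and PBS supplies ample salt. Nonspecific association, or an effect of DNA on counting, would appear with the scrambled sequence. Appreciable aptamer leakage would erode the difference between chambers over time, preventing a stable plateau.

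The tracer is a more plausible way past the controls. Tritiated water or a nonbinding breakdown product would equilibrate and be recovered perfectly while inflating the apparent free cortisol. Would that change the winner? The same tracer serves all three aptamers, and the titrations cover the binding curves, so a meaningful nonbinding fraction would show as a shared ceiling below complete binding. It could affect the absolute constants, but it is unlikely to reorder them, and the planned data would already reveal it.

What if one aptamer folds only partly into its active form? Its apparent KD would be weaker than that of the correctly folded molecules. However, folding and measurement take place in the capture buffer, with binding at the operating temperature, so that penalty reflects how the material would behave in use. Tethering might alter affinity if the eventual format requires it, but that belongs to developing the capture step, and the stated criterion here is tightness of binding.

Two candidates could also prove indistinguishable within error. In that case either would meet the criterion, and an extra afternoon beforehand would not improve the choice.

I would leave the afternoon unallocated and run the comparison as drafted.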